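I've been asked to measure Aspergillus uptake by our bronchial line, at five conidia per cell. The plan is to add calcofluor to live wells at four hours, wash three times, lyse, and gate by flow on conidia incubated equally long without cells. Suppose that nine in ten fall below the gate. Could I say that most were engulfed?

People will ask whether leftover dye could stain conidia released by lysis, but three washes should deal with that. What bothers me is that darkness is my only evidence. An organism that is faring badly can lose its signal without going anywhere. Cells dying of a fluorescent reporter virus stop glowing, and get scored as uninfected while still attached to the dish.

My conidia will fare badly as well, because epithelial cells damp their metabolism from outside. They then bind calcofluor weakly, probably because arrested germination leaves less stainable wall. My reference conidia share their age but never meet a cell. I could get nine in ten with almost no uptake, so that result wouldn't support the claim.

I need to see where each one lies. I'll use calcofluor beforehand, just to locate conidia, then fix and mark host membranes with fluorescent wheat germ agglutinin, 5 µg/mL for 30 minutes. From confocal stacks spanning the cells, I'll score 100–200 cell-associated conidia per well, counting as engulfed only those completely within the boundary in side views.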